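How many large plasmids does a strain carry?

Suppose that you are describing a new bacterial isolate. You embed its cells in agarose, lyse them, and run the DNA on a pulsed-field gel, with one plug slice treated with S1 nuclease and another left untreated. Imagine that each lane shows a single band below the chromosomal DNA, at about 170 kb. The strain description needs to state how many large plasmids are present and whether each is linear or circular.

Blot both lanes, including the wells, and probe for each replicon separately. Counting bands gives only a minimum, because one plasmid can enter the gel untreated while a circle of similar size stays in the well. S1 opens the circle, and the two then run together. This occurs in Lactobacillus salivarius, and how far it extends to other species is unknown. Matching positions do not prove linearity either, since some circles band without S1.

To find candidates for probing, sequence the genome and examine unplaced contigs, especially those with replication genes. Test suspected circles by PCR outward from the contig ends, and sequence the junction. Keep candidates whose lengths differ, as an apparently linear plasmid can assemble about a quarter shorter than its gel estimate.

Design a probe unique to each replicon and exclude cross-hybridization. A probe for one plasmid's replication gene can miss unrelated plasmids.

Run equal loads of untreated and S1-treated plug DNA beside lambda concatemer markers, transfer the gel with its wells, and hybridize with each probe. If a signal moves from the well onto another plasmid's band after S1, count both plasmids. If it marks the band in both lanes, count that replicon and leave its topology open. Brightness cannot replace this step. A stronger band may just be more of the same plasmid leaving the well, and an unchanged band can still hold two.

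For topology, choose an enzyme that cuts the plasmid once, well away from any putative ends. Digest a washed, buffer-equilibrated 2 × 2 mm plug slice overnight with 20 units in 250 μl of buffer. A circle gives one full-length fragment. A linear plasmid gives two shorter ones, although a probe may detect only one.

With gels alone, write "at least one plasmid of approximately 170 kb, possibly linear; a co-migrating plasmid cannot be excluded." Give an exact count once the assembly and blots account for the same replicons.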